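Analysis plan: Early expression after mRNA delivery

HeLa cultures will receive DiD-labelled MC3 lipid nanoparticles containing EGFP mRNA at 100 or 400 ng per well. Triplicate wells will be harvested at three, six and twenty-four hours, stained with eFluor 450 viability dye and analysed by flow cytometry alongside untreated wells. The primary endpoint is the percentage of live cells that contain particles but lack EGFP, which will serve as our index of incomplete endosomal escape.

Before interpreting this endpoint, we will back-gate DiD-positive, EGFP-negative singlets onto scatter. Particle-damaged cells have low forward scatter, near-normal uptake and almost no expression, and eFluor 450 may miss about half. Because evidence for that gap is limited, we will check every condition using parallel wells given unlabelled particles with non-fluorescent cargo. Unfixed cells will receive propidium iodide (5 µg/mL) and titrated Annexin V in calcium-containing binding buffer (15–30 minutes, dark, room temperature), then be diluted and acquired unwashed. Only the stain-negative main population will enter the endpoint. Low-scatter, stain-positive cells will be reported separately as damaged.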